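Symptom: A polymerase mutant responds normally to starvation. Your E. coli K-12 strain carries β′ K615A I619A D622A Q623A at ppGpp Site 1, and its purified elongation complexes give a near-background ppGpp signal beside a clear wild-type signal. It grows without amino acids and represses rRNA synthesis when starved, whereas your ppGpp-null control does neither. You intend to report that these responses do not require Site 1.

Go ahead and report it. A weak phenotype can mislead when an allele leaves much of the site intact. That is the concern with β′ R362A R417A K615A plus ωΔ2–5, which spares guanine recognition and understates the role of Site 1 in DNA damage survival. Your substitutions remove guanine recognition, and you have already shown loss of binding in the elongation complex. No further allele is needed. Normal starvation responses are expected because they depend mainly on Site 2, so present the mutant alongside your controls as planned.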